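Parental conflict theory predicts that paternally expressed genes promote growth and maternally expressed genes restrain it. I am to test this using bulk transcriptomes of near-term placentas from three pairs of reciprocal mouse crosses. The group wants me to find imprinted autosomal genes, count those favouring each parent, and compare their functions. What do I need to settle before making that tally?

A placental sample contains cells from the mother, and they carry only her alleles whichever way the cross runs. Any false calls they create will land on one side of my tally and could look like support for an evolutionary story.

Correcting against bulk maternal tissue removes most of the overall bias. Yet in some crosses, at least, every novel autosomal survivor is maternal, while validated genes split evenly. Cells at the invasion interface are the likely source, although some candidates may be truly imprinted. Replication cannot decide, since every replicate has a mother.

After correcting and filtering, I will count novel and validated calls separately and check each novel maternal gene in a near-term cell atlas. If the new calls are balanced and missing from maternal cells, they can enter ordinary validation. If they are overwhelmingly maternal or turn up in maternal interface cells, they remain unresolved until fetal transcripts show the bias.

I will test the theory without the unresolved genes, list them separately, and state that this may omit some real maternal ones.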